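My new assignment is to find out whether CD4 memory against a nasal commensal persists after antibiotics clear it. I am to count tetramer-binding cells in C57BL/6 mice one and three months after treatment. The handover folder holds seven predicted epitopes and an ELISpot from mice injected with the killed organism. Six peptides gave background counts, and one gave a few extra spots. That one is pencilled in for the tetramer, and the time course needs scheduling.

An empty gate at three months means nothing unless my tetramer detects cells that colonization primed. This ELISpot cannot choose that reagent. Injected bacteria probably scatter the response over many epitopes, so the six negatives remain open, and the extra spots could be noise.

I need to expand each specificity first, then ask whether it sees the organism. Each peptide gets its own mice, at 100 µg subcutaneously with 25 µg LPS in incomplete Freund's adjuvant, and controls get just the adjuvant mixture. Twelve days later, I will run an IFN-γ ELISpot on their CD4 cells with irradiated splenocytes, offering peptide in some wells and titrated killed bacteria in others. Both signals, less their no-antigen background, must exceed the controls.

Two passing peptides become tetramers. The screen has little published backing and only tests cultured bacteria, so I will pilot them after nasal colonization, enriching binders from cervical nodes. Once I see an excess of CD44-high CD4 binders over sham, with negligible CD8 binding, I can schedule the antibiotics.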